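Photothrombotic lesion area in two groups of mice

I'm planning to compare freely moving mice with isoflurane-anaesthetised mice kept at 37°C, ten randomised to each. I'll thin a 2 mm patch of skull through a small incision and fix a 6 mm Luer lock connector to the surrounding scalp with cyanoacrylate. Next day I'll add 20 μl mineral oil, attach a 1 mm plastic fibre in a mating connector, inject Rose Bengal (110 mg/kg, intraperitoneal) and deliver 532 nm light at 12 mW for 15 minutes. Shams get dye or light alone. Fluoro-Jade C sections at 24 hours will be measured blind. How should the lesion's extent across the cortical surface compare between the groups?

The obvious expectation is a similar surface extent in both groups. Photothrombosis occurs where light meets circulating dye, and the fibre, power, exposure and dose are matched. Isoflurane could alter blood flow and survival at the margin, but the illuminated footprint is the main determinant.

That assumes the light stays in one place, and your connector is glued to scalp. Mouse scalp slides readily over the skull. In an anaesthetised animal it will stay still, but walking, grooming and tether drag could shift or tilt the connector by roughly a millimetre, which is comparable to the whole fibre diameter. Over 15 minutes, the beam would wander across the thinned patch and possibly beyond it, since unthinned mouse skull also transmits green light.

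Spreading the light lowers the dose at each point, but 12 mW from a 1 mm fibre is roughly 1.5 W/cm² at the tip. Even distributed over several times that area, it should still cause thrombosis. Neither sham will reveal the movement, because neither should develop a lesion.

I would therefore expect broader, more irregular and more variable lesions in the freely moving mice, a difference easily mistaken for protection by isoflurane. Anchor the connector directly to the skull with dental cement in both groups, ideally over an opaque mask with a fixed aperture, before attributing any difference to anaesthesia.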